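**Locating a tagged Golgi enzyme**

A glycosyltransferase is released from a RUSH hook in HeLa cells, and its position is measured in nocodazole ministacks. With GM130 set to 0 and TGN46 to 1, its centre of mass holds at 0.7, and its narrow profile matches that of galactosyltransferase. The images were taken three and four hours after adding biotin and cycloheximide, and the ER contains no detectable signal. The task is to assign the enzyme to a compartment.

A hasty assignment can mistake cis and TGN pools for one trans-Golgi pool when protein is still leaving the ER, typically 25–40 minutes after release. Such data call for a longer chase, immuno-EM and a furin cleavage test. Here, however, hours have passed and the ER is empty, so nothing is replenishing a cis pool. Average the positions across stacks as usual and report trans-Golgi localisation. Since transport results vary between laboratories, confirm while measuring that individual stacks show the same narrow profile.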